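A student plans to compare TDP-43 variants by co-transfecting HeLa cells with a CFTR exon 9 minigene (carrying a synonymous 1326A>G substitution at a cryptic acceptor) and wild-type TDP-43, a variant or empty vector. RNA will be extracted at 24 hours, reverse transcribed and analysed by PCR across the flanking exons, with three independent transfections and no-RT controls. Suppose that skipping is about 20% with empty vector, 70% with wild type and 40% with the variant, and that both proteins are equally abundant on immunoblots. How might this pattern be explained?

TDP-43 binds the UG repeats upstream of CFTR exon 9 and promotes skipping, so I would first ask what else differs between your conditions. The synonymous substitution could alter an exonic splicing element and shift baseline skipping, but every condition has the same reporter, and the UG tract is intact. To mislead you, that one base would have to affect the variant's action differently from wild type's, which is unlikely. The rise from 20% to 70% also shows that the reporter responds well.

PCR can favour the shorter, skipped product. That bias does not cancel exactly from the percentages, but it applies in the same direction throughout and preserves their order. Endogenous TDP-43 is likewise present in all conditions and contributes to the 20% baseline.

The likeliest explanation is that the variant has a partial loss of splicing-repressor activity. It adds 20 percentage points of skipping against 50 for wild type, or roughly 40% of the effect, though this is not a linear measure of molecular activity. Equal abundance argues against poor expression. Weaker RNA binding, impaired self-association or partner recruitment, or a smaller soluble nuclear pool could each be responsible, and localisation and RNA-binding measurements would help you separate them.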